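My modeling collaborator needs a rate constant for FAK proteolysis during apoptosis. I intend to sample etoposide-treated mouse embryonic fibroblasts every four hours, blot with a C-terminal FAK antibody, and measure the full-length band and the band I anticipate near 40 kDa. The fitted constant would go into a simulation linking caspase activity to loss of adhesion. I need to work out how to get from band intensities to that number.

A quick precursor-to-product fit would label new protein synthesis as proteolysis and feed a false rate into the simulation. The 40 kDa band in this system is FRNK, translated from its own induced transcript, although it mirrors FAK's decline. Before linking the curves, I must get fibroblasts without FAK that retain the internal transcription unit, such as Fak exon 15 knockouts, and repeat the treatment. If the band rises there, I will check FRNK's unique noncoding exon by RT-PCR and give my collaborator two separate processes, FAK loss and FRNK production.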